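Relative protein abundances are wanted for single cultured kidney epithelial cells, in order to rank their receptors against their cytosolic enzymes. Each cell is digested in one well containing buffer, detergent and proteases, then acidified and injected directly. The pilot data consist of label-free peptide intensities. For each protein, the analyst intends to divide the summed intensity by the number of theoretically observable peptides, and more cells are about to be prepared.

Suppose a protein yields N peptides of similar response, C of which contain cysteine. Disulfides and oxidation hide those C, scaling the abundance estimate by roughly (N − C)/N. Cysteine-rich receptors therefore rank too low.

Restoring those peptides requires reduction, so add about 1 mM fresh dithiothreitol to the digestion mix. Reoxidation proceeds mainly through deprotonated thiols, so promptly acidifying the digest to pH 2 makes alkylation unnecessary. No adduct forms, so search without fixed carbamidomethylation.

Success varies by laboratory, so compare cysteine precursor counts with and without dithiothreitol before trusting the ranking.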